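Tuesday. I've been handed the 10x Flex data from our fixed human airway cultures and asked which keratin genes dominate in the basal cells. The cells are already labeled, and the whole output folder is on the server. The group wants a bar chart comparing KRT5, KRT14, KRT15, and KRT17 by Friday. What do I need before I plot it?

Probes for one Flex gene can differ over a hundredfold, so one may supply almost everything. A short bar might just mean fewer working probes. I'll first get per-probe means across all real cells, zeros included. Then I'll try dropping probes below a fifth of their gene's best, averaging the remainder in each cell, and normalizing. Averaging all three would preserve the bias. This adjustment isn't proven to be more accurate, so I'll plot default sums alongside it and say whether the keratins change order.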